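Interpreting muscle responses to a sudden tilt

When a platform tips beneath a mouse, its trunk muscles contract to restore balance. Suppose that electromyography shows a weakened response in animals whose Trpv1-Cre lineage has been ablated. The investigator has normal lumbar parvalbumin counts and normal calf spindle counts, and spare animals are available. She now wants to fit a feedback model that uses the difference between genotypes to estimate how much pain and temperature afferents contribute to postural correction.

A model fitted now would credit pain and temperature afferents with any effect of missing back proprioceptors. Proprioceptors acquire different molecular identities according to their target muscles, and some that serve the back express Trpv1 during embryonic life. Trpv1-Cre therefore reaches cells that contact the very motor neurons whose output is being recorded.

The existing controls conceal this through dilution:

Pooled fractional loss = subtype share × fraction of subtype killed.

Back-type neurons form about a tenth of L3-L4 proprioceptors and three fifths of mid-thoracic ones. Eliminating half would remove an easily overlooked 5% at the first site and 30% at the second, leaving calf spindles intact. Sampling must therefore follow muscle target, always with littermate controls.

First, dissect T6-T9 and L3-L4 separately and count parvalbumin neurons per ganglion. Include Runx3 where possible, since some skin mechanoreceptors also contain parvalbumin.

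Second, visualize endings in erector spinae and a hindlimb muscle with VGLUT1 and neurofilament. Tally innervated spindles and tendon organs in equivalent regions. Use absolute numbers, because percentages overlook spindles that never formed.

Third, stain thoracic and lumbar cord for VGLUT1 and ChAT, and count boutons on motor neuron cell bodies and proximal dendrites. Analyze the median (back) and lateral (limb) columns separately. Lumbar sections contain both.

Fourth, resolve doubtful counts by combining parvalbumin with in situ hybridization. Tox marks back types, C1ql2 marks abdominal types, and Gabrg1 with Efna5 marks limb types. These developmental markers need verification in adult controls.

Finally, estimate the expected loss from the fraction of proprioceptors labeled at each level in a reporter cross. Adult TRPV1 staining does not reveal past expression.

If back endings and median column boutons are selectively depleted, the genotype difference cannot isolate the contribution of pain and temperature. Lineage mapping alone establishes neither the extent of killing nor its postural consequences, so both require measurement.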